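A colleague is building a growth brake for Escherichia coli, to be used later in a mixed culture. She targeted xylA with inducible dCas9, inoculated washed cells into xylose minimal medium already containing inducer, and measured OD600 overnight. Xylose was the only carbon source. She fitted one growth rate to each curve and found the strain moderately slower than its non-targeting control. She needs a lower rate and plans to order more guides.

Before replacing the guide, she should try inducing after growth on xylose is under way. The cells need XylA to feed, so repressing it during lag may hand the culture to those with the weakest knockdown. Later induction can cut the minimum growth rate by nearly half again. That expectation comes from another organism and pathway, and the cause is uncertain, so both schedules belong on her next plate.

She should start from washed, uninduced exponential cells and read every 15 minutes. Once ln(OD) begins a linear rise, she should add the same final inducer concentration as before. Using blank-corrected values, log2(plateau OD / induction OD) should exceed three, because the XylA already present keeps working until it is diluted or degraded.

Her single fit would blur this delayed response. She should record at least 24 hours, take slopes of ln(blank-corrected OD) over short moving windows, and compare the minimum with the induced control at similar density. Rescue by glucose would point to a catabolic block. If neither schedule brakes enough, she can try stronger dCas9 expression.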